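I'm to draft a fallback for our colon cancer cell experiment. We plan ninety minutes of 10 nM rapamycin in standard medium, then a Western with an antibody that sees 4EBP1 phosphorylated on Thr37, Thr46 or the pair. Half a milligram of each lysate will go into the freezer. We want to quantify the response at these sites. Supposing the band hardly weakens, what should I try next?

Before raising the dose, I should remember that this readout is a total over different species. Totals record only net change, so two large movements can leave almost no trace. Immunologists meet this when depleting dendritic cells from inflamed lungs: the conventional subsets fall, an inflammatory subset expands, and the broad count suggests failure.

My broad count is the band. Doubly phosphorylated 4EBP1 could be falling while the single form takes its place. Rapamycin can produce that pattern, though the evidence is narrow and I don't know that our cells follow it. I could waste weeks explaining resistance that isn't there.

So a stubborn band would send me to the frozen lysates to measure the forms individually. I'll reduce, alkylate and digest 150 µg of each, keeping the sites on one peptide. As they will be unlabelled, I'll spike in equal heavy standards for both forms. After desalting, I'll capture overnight at 4°C with the same antibody and run MALDI. For each form, I'll divide the treated endogenous/standard ratio by the control's, then by the fold change in total 4EBP1.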